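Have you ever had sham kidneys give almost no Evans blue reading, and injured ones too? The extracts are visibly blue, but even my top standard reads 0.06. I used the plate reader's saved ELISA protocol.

That sounds like the wrong wavelength. ELISA protocols usually read at 450 nm, where Evans blue barely absorbs, and some subtract a reference at 570 to 650 nm, where it absorbs strongly.

Make a new endpoint protocol at 620 nm with automatic subtraction off, and reread the plate, or fresh aliquots if it has been sitting uncovered. Extracts kept capped and dark should be fine. Blank with your extraction solvent, spin down cloudy samples and take a separate 740 nm reading to correct for turbidity and haem pigments.

If a visibly blue standard still reads near 0.06, check the selected wells, installed filter and volume (about 200 µL in a 96-well plate), or try a cuvette spectrophotometer. Compare sham and injured kidneys only once the curve is linear.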